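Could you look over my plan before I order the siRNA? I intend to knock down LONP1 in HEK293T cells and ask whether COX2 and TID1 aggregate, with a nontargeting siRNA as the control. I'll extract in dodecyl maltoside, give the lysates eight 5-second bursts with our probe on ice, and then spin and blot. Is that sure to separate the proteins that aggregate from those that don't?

It is the right way to find strongly insoluble protein, but it won't prove that everything in the supernatant is unaggregated.

Keep the sonication. In human cells depleted of LONP1, COX2 pellets from a gentle dodecyl maltoside extract, and sonicating first reduces the amount. TID1 and CLPX move into the pellet after depletion and remain insoluble in sonicated lysates. What the released COX2 represents is still open. The pulses might complete its extraction from membranes, or they might break aggregates into pieces too small to sediment.

Run the experiment this way.

1. Extract knockdown and control cells in 1.5% dodecyl maltoside for 30 minutes on ice.
2. Reserve an unsonicated portion of each lysate, so that you can see what the pulses release.
3. Give the remainder your eight 5-second pulses on ice, still in detergent.
4. Centrifuge every portion at 20,000 × g for 20 minutes at 4°C, and save the supernatants.
5. Wash the pellets twice in PBS. Dissolve each for an hour in 8 M urea with 1% SDS, matching the volume of lysate it came from.
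6. Blot equal volumes for COX2, TID1 and CLPX, and calculate pellet/(pellet + supernatant). Give total abundance separately, since the knockdown also lowers COX2 levels.

CLPX should remain in the sonicated knockdown pellet. If it doesn't, lower power is the first thing to try. If the matrix proteins stay put and only COX2 is released, examine that supernatant by ultracentrifugation or native gel before describing COX2 as unaggregated.

Go ahead with the experiment. Where the knockdown's excess pellet survives the pulses, report the protein as strongly insoluble, consistent with aggregation. Where the pulses release it, report it as detergent-insoluble but sonication-sensitive.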